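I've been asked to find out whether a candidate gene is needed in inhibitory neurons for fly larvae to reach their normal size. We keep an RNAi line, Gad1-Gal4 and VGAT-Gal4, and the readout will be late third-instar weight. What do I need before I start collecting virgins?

VGAT-Gal4 labels the larval insulin-producing cells (IPCs), which regulate growth, while Gad1-Gal4 doesn't, and both match GABA staining only in part. Agreement between them wouldn't tell me I had hit the same neurons.

So I need an Ilp2-Gal4 knockdown, however normal insulin signalling looks. I'll also see whether Ilp2-lexA::VP16 with lexAOP-Gal80 can spare the IPCs from VGAT-Gal4 knockdown, staining to check that my protein survives there. I'll weigh each sex against no-RNAi and no-LexA controls, with restored weight implicating IPCs. I'll write "GABAergic" only after tracing the effect to GABA-positive cells.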